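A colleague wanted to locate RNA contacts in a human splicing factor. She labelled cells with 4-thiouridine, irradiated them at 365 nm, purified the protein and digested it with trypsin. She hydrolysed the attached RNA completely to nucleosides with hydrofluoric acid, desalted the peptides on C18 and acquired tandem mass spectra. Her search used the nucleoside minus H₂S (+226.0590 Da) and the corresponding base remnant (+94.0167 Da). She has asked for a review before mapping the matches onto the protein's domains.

Her adduct list suits her preparation. Short lists become a problem when 4-thiouridine crosslinks are digested with nuclease P1 and enriched on TiO₂. That route retains phosphate, and a mononucleotide with two phosphates (+385.9916 Da) can be more common than the expected monophosphate (+306.0253 Da). Here, hydrofluoric acid took the RNA all the way to nucleosides. No RNA phosphate remains to form either species, and adding those masses would only create more opportunities for false matches. She should proceed in the usual way.

1. Keep +226.0590 Da and +94.0167 Da as the RNA modifications, together with the normal settings for methionine oxidation and any cysteine alkylation performed.

2. Let the nucleoside fragment. It can lose its sugar in the collision cell, so peptide fragments may carry the whole adduct, just the base, or nothing. Phosphate losses need not be specified.

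3. Permit attachment to any amino acid, and allow at least two missed cleavages. A crosslink at lysine or arginine commonly prevents trypsin from cutting there.

4. Search a database containing the splicing factor, other human proteins, common contaminants and decoys. Filter at a 1% false discovery rate, assessing crosslinked matches separately so that plentiful unmodified peptides do not conceal their errors.

5. Inspect the spectra behind each proposed contact. Name a single residue only when fragment ions bracket it, and otherwise report the stretch of peptide that the evidence supports.

6. Merge overlapping peptides that describe the same contact, and place the resulting sites on the domain map.

A lambda phosphatase control is unnecessary for these assignments. Its job is to establish whether an extra phosphate belongs to the peptide or the nucleotide, and her adducts contain no phosphate to place. If her existing search meets the routine conditions above, she can map its results without rerunning it.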